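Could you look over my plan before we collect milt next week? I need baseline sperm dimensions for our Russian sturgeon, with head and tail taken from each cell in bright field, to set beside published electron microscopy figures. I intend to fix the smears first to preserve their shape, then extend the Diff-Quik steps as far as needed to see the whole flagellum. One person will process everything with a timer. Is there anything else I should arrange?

What catches my eye is that you are relying on fixation to protect Russian sturgeon heads from Diff-Quik. They swell anyway, and no timing is known to give both a normal head and a distinct flagellum. A timer would only make the bias repeatable, and you could mistake it for a real difference from the published figures.

1. Order Spermac, which displays the whole cell at close to its electron microscopy dimensions.
2. Allow 5 minutes in the supplied fixative and 15 minutes of air-drying at 37 °C.
3. Run the slides through A, B and C, for 1 minute per bath, washing under the tap after each. Air-dry them and photograph at 1000×.
4. Begin with a handful, since the method has had little independent checking. Look for narrow heads about 8 µm long and tails of roughly 50 to 55 µm.
5. If those look right, measure some 30 cells per male, counting the acrosome as head and the midpiece as tail. List cells with a reacted acrosome's filament separately.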